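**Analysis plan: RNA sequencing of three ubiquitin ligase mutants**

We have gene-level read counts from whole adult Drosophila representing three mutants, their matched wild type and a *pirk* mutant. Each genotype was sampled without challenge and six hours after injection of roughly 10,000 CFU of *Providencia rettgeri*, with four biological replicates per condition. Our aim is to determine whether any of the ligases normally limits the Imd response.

Antimicrobial peptide transcripts differ in their ability to register excess signaling. At this stage of a heavy infection, Diptericins can remain at wild-type levels despite the loss of a negative regulator, while *Attacin D* (*AttD*) rises further. Averaging these genes could dilute a real effect.

**Primary endpoint.** We will estimate the log2 fold change in normalized *AttD* counts between each infected mutant and infected wild type. Unchallenged libraries will establish baselines. *DptA* and *DptB* will document induction only.

**Secondary endpoint.** *Defensin* receives both Toll and Imd input in this infection, which can mask regulators restricted to Relish-only transcription. Elevated *AttD* alone will suggest such selectivity, whereas elevation of both will be consistent with general pathway restraint.

**Sensitivity check.** Because findings vary among laboratories, we will regard negative results as inconclusive unless *AttD* is elevated in the infected *pirk* libraries.

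**Follow-up.** Hits will require genetic rescue. Since a gene's pathway inputs change with the stimulus, any further challenge will include *Relish* and *spätzle* mutants to identify endpoints that need Imd but not Toll.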